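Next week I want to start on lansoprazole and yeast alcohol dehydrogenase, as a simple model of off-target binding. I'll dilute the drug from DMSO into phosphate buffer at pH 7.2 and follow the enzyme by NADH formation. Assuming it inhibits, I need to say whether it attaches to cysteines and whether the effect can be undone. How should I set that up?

The usual move is to add DTT and let rescue decide both questions, but that assumes a cleavable disulfide. On purified Giardia triosephosphate isomerase, unacidified omeprazole and some close analogues leave cysteines blocked and activity lost despite DTT. For my enzyme and drug, that is a risk to check.

So I need two readouts. I'll add 5 mM DTT at around 75%, 50% and 20% remaining activity, keeping DTT-free and drug-free tubes alongside. Only an upturn counts, since a flattened curve just means that the losses have stopped.

I'll also count thiols before and after 15 minutes in 5 mM DTT, against drug-free protein handled the same way. That means spinning, desalting and assaying with 1 mM Ellman's reagent in 5% SDS.

If activity stays down, I'll reduce with and without denaturant. Thiols returning in both would suggest lasting damage, only with denaturant a buried disulfide, and in neither another kind of bond.

I'll write "reversible" if both readouts recover, and "still modified" if neither does.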